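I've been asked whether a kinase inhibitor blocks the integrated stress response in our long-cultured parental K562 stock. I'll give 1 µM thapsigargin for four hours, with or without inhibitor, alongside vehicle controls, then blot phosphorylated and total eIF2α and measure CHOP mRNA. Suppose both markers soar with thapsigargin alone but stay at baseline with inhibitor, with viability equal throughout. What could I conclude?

Dying cells could give a false appearance of inhibition, but equal viability answers that.

I would be resting a claim on flat markers, which is risky when a stress is faint and long-standing. In stable knockouts, adaptation may keep phospho-eIF2α and CHOP looking normal while ATF4 translation remains modestly raised. There, thapsigargin is a poor guide, because it produces a much larger response than the one being sought.

Here, four hours of thapsigargin is itself the stress under study. It is strong and acute, which is just where blots and transcripts work, and the stock's time in culture adds no exposure to it. I'll run the usual assays in independent replicates. With that result, I'd conclude that the inhibitor blocks the acute rise in eIF2α phosphorylation and CHOP.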